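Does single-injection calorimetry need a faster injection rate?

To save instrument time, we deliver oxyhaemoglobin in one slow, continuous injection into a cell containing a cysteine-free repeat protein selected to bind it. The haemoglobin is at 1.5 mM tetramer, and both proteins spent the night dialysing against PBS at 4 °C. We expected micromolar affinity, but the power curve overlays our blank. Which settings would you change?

Leave the settings for now. Oxyhaemoglobin that concentrated can lose binding overnight without reductant, even in the cold, probably through oxidative damage. No injection rate would recover that signal.

Dialyse new batches of both proteins against PBS with fresh 1 mM β-mercaptoethanol, then rerun and subtract a haemoglobin-into-dialysate blank. Alternatively, gel-filter fresh proteins into one buffer and promptly inject 600–800 μM binder into 20–40 μM haemoglobin, subtracting a binder-into-buffer blank.

Support for this is limited to one system, so compare old and new haemoglobin using a known binder.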